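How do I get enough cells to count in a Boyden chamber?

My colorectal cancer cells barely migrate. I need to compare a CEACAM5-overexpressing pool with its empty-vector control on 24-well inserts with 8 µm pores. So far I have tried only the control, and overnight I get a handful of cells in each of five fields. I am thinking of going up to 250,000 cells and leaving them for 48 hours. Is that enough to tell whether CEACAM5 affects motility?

Seed sparsely and fix early, even with cells this slow. CEACAM5 can mediate cell-cell adhesion, and a well-dispersed suspension can reaggregate once packed onto a filter. The stickier pool then stays on top, so you could score it as slower when its individual cells are faster.

1. Work out coverage by multiplying cell number by footprint and dividing by membrane area. For 15 µm cells on 0.33 cm², your proposed load exceeds a complete layer. A load of 20,000 covers about a tenth.
2. Make 20,000 per insert your motility condition. Include inserts with 200,000 to see what happens under crowding.
3. Put both pools in the pilot, since the control cannot tell you whether the other will clump. Start with 4, 8 and 16 hours, adjusting as needed but staying under one doubling time.
4. Look at the top of each membrane before wiping it. Pick the first time with countable migration at which both sparse pools remain mostly separate cells.
5. Solve low counts by scoring the whole underside instead of five fields, and by running extra inserts. More cells or time should come last.
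6. Calculate migrated CEACAM5 cells ÷ migrated control cells for every density and time. Compare densities at the same time point so that duration does not confound them.
7. If the ratios agree, crowding probably is not responsible. If the ratio shifts or crosses one, present both without pooling, and take the sparse value as your better measure of individual motility.
8. Test adhesion separately. Shake single cells for 15 minutes at roughly 80 rpm in a nonadhesive dish and count clusters of more than ten cells.
9. Since CEACAM5 can be shed, put each pool's conditioned medium beneath parental cells. Released protein might act differently from the surface form.

The evidence for reversal is narrow, adhesion is its likely but unproven cause, and the crossover density is unknown, so your own density comparison matters. Sparse seeding would not suit a question about collective migration.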